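How can a flawless count give the wrong answer? Consider heart attack mortality calculated from inpatient records. A country that bills emergency department deaths as outpatient visits drops those patients from the data, and so appears to save more lives than one that includes them.

Or consider a retina flattened for microscopy. Dissection takes away some of its rim, where cells are sparse, so the total count falls while the average density rises. In both cases, a preliminary step removes an untypical part of the whole.

**Exercise.**

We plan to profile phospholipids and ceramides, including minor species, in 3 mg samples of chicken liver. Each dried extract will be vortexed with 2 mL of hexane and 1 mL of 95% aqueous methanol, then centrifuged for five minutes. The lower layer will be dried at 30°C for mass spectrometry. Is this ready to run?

**Solution.** Only one portion of the sample reaches the instrument. Whenever the property deciding what is kept also varies among the targets, totals shrink and composition tilts toward the survivors.

Hexane corresponds to the outpatient file or the trimmed rim, and solubility decides what goes there. Weakly polar ceramides may leave with the fat while phospholipids stay, so minor ceramides could be wrongly reported absent. Unlike a retina, with its preserved centre, the class offers no known safe subset: losses show no evident trend with chain length.

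The plan needs a pilot. In mouse pancreas extracts, 5% water cuts ceramide signal by more than half relative to anhydrous methanol. At 2%, the cost is about a quarter, and most triglycerides and cholesteryl esters still leave. Suspect the same in liver. Add deuterated ceramide before extraction, partition pooled extract in triplicate at 0%, 2% and 5% water, and analyse both layers. Adopt the least water that removes enough fat, with 2% as your first candidate.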